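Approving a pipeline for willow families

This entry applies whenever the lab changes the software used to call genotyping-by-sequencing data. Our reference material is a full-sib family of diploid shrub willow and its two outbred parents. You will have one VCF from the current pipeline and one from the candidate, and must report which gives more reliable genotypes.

1. Evaluate each pipeline's whole output. False heterozygotes create SNPs at monomorphic sites despite strict quality cutoffs, and checking only shared, segregating markers misses them.
2. Classify sites by their heterozygous fraction, because parental calls can be wrong. Below 0.2 indicates AA×AA, and above 0.8 indicates AA×aa. The rest are mappable, being AA×Aa if minor allele frequency is ≤0.37 and Aa×Aa otherwise.
3. Tally impossible genotypes per class, including every minor-allele call at AA×AA sites, because pooling hides opposing biases.
4. Compare at equal numbers of mappable calls, since quality scales differ.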